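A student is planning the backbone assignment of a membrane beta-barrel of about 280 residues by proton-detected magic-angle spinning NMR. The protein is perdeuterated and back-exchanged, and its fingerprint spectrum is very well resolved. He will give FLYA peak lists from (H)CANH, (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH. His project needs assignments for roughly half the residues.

**1. Most people would start with these six spectra alone. How far should that get him?**

He should expect confident assignments for about a quarter of the sequence, or around 70 residues, despite the resolution. The six work well for stretches with distinctive or well-dispersed shifts, but that leaves him far below his target.

**2. What should he add, and when does adding stop paying off?**

He should budget for one pair, either the 4D (H)COCANH with (H)(CO)CACONH, or the nitrogen-linking 3D (H)N(CO)(CA)NH with (H)N(CA)(CO)NH. Either roughly doubles coverage to about half, and it is unsettled which gives more per hour. Spectra beyond that bring only another 5–10% of the sequence.

**3. How should he use the reserved time if he can run FLYA on the six first?**

He should inspect the gaps. If many peaks are absent even from (H)CANH, he should look into motion, back-exchange and sample quality. If linking peaks are weak or missing, better sensitivity is the first thing to try. If peaks have several candidate neighbors, he should record the pair, rerun FLYA and verify the assignments against the spectra.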